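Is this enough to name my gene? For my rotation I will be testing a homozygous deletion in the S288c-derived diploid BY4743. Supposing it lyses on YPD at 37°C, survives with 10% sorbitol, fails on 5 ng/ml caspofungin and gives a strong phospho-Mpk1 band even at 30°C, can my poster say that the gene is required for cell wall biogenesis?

That would justify saying the wall is stressed. You need a glycerol measurement to go further, because an S288c diploid missing RGC1 and RGC2 gives those same results through glycerol retention. It even takes longer than wild type to lyse in Zymolyase.

Grow your mutant, BY4743 and an fps1Δ positive control to log phase in YPD, with no stress applied, and compare intracellular glycerol per A600. Also suspend washed 30°C cells in water at around A600 0.7 and watch the absorbance after adding 150 µg/ml Zymolyase 20T. Include the parent and no-enzyme tubes. That curve tells you about ease of digestion rather than toughness.

If glycerol comes back several-fold up, delete GPD1 and GPD2 on both homologs and redo the lysis test, drug plate and blot. Do the same to a known wall mutant, because rescue by itself doesn't exclude a wall defect. If glycerol is normal, follow the wall and signaling leads.

Run the glycerol assay first, and put "cell wall stress" in the poster title for now.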